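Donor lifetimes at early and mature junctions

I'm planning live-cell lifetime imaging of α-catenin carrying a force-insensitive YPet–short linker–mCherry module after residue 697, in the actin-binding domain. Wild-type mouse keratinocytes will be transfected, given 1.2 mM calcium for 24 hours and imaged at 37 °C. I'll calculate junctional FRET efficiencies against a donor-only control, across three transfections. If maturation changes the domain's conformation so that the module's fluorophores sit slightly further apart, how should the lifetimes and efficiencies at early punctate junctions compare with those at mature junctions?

Greater separation means less energy transfer, so maturation should lengthen the donor lifetime and lower the efficiency, calculated as E = 1 − τ(sensor)/τ(donor-only).

Could transfer between crowded neighbouring sensors override that? Transfer falls with the sixth power of distance and is slight beyond roughly 10 nm, so many donors would need another sensor's mCherry almost as close as their own. Here each has an acceptor on a short tether, while bulky cadherin–catenin complexes and untagged endogenous α-catenin space the sensors apart. Neighbours should contribute little.

Expect shorter lifetimes and higher efficiencies at early punctate junctions, and modestly longer lifetimes and lower efficiencies at mature ones.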